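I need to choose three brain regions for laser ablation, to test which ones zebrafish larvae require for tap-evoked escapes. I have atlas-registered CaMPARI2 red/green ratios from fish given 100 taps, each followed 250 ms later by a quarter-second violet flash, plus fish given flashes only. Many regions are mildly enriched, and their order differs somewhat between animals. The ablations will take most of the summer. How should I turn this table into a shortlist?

Hold off on choosing from this table, because your flash probably came too early. CaMPARI2 generally records a brief burst best when illumination begins 500-750 ms after the stimulus, long after the escape has ended. At 250 ms you might lose a third to half of the enrichment in the best regions, and the extra variability can reorder your candidates. You could spend the summer ablating regions that reached the top by chance.

1. Establish the timing first, since the benefit has not been uniform across laboratories. Specify a few auditory and reticulospinal regions as benchmarks. Test flashes beginning at 250, 500, 750 and 1,000 ms in roughly ten fish each, and adopt the onset at which those benchmarks are both bright and dependable.
2. Collect a fresh map at that onset, which is likely to be 500 or 750 ms. Keep your 250-ms flashes and 100 taps, leave about 45 s between taps, and measure the light at the fish. About 1.1 W/cm² is a reasonable level.
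3. Replace the flash-only group with fish that also get taps, each flash ending at the instant of the tap. Otherwise, general arousal can pass for escape activity. Confirm that the two groups escape equally often.
4. Register the new brains and score every region in every fish as log2(R / median control R), with R being the red/green ratio.
5. Check that the benchmarks sit near the top. If they do not, reconsider the onset before adding light. Inspect the green channel too, because pan-neuronal lines can miss Mauthner cells.
6. Shortlist three accessible regions with high median scores and close agreement among fish.

Enrichment tells you that a region was active around the tap. Your ablations, compared with sham-treated siblings, will then test whether the escape depends on it.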